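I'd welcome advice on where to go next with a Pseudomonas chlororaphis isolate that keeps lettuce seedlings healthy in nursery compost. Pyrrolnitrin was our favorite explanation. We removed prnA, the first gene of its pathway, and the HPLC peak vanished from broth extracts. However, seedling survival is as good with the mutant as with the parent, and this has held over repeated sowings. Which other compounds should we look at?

Make an in-frame prnD deletion in the parent before changing candidates. Your prnA mutant retains the later enzymes, so it could finish pyrrolnitrin from intermediates in compost that broth lacks. Further sowings would never expose that.

Compare the parent and both mutants in the same compost. Separately, feed each a harmless dose of 7-chlorotryptophan, alongside solvent and compound-only controls, and measure pyrrolnitrin and antifungal activity. Outside supply is likely if only the prnD mutant protects less and feeding restores production in the prnA mutant but not the prnD mutant. Until then, only prnA is known to be dispensable.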